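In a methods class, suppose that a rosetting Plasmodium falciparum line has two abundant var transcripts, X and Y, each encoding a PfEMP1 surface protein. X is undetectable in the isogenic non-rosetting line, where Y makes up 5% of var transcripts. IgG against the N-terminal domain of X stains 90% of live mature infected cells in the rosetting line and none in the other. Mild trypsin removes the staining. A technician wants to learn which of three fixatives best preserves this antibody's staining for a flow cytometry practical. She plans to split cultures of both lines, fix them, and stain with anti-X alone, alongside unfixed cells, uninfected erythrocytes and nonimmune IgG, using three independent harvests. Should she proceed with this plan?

Two abundant transcripts invite doubt about what the antibody recognises. Since a parasite usually displays one PfEMP1 type at a time, staining of 90% of cells could mean that anti-X also binds Y. Against this, Y makes up 5% of var transcripts in the non-rosetting line, where cross-reaction should produce a small positive population, and none is seen. Transcript shares need not match cell shares, so that argument is imperfect. But the technician is choosing a fixative for an existing stain, and her ranking would stand whichever protein carries the epitope or causes rosetting.

The more relevant assumption is that signal after fixation represents the same staining seen on live cells. Fixatives can create autofluorescence, make cells sticky or open membranes to internal antigens. A damaging treatment could therefore look brightest. Nonimmune IgG and uninfected erythrocytes would expose general background, while the fixed non-rosetting line would expose newly accessible parasite antigens, including any shared by other PfEMP1 variants.

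Internal X could escape those controls, because only the rosetting line makes it. For that to mislead, a fixative would have to destroy the surface epitope while sparing and exposing the same epitope inside the cell. This is possible, but less likely than similar chemical effects on both pools. Some added internal signal would matter for measuring surface abundance, whereas a practical needs a specific positive population resembling the unfixed reference, which is included.

Rosettes might also be fixed into clumps and distort the events recorded. That risk should be apparent in ordinary scatter and singlet gating against the unfixed sample, and a fixative that leaves unusable clumps would rightly lose the comparison. Variation in parasite stage or var switching is handled by splitting each harvest across all treatments and repeating three times.

The live staining and its trypsin sensitivity already establish a usable surface signal, and the proposed controls cover the likeliest ways for fixation to imitate it. Adding anti-Y would answer a separate question. She can proceed as planned, with little reason to expect a misleading choice.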